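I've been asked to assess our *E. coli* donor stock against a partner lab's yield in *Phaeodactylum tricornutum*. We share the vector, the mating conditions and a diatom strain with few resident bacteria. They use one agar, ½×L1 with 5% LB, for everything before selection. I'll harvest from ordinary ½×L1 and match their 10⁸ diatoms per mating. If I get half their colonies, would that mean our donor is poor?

The assays match, but the cells entering them will have been raised differently. A physiological state built up over days can persist through an identical test. I'm reminded of a cancer line that barely forms colonies in full-serum agar after several days in low serum. The cause is unknown, but supplying serum during the assay evidently isn't enough.

Likewise, my recipients would first meet LB at mating, while theirs would have had it for days. I should expect a lower count even with a perfectly good donor, and might discard the stock for nothing.

For this diatom, pre-growth with 5% LB roughly doubles the harvest and, separately, the exconjugants per cell. That could explain the whole gap, and it applies despite a light bacterial load. So I'll grow my recipients on their agar for four days at 18°C under lights, inspect for overgrowth, and resuspend at 5 × 10⁸ cells/mL. Only if the shortfall remains will I investigate the donor.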